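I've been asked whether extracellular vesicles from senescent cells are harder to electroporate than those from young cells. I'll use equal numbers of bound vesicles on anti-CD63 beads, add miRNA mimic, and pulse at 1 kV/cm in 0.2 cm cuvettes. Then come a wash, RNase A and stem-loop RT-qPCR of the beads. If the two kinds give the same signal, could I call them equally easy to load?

Unequal input would be everyone's first worry, but the vesicle numbers are matched. What bothers me is that I'm extracting the support along with the sample. Supports collect dissolved molecules through countless feeble contacts, and a large shared background makes different samples look alike. The growth factor FGF1 can cling to streptavidin-agarose, for unknown reasons, so that a defective receptor on those beads appears to bind it well.

My beads will hold mimic even after the wash and RNase. Matching signals might only mean matching beads, and I could miss a real difference.

So I'll give both sets five minutes in 25 µg/mL poly(A) RNA before adding mimic, and leave the carrier in. Each needs an unpulsed partner, and I'll check that blocking lowers its signal. I'll also test 3 kV/cm (600 V), which tends to load more than the customary 1 kV/cm. I'll compare the two kinds only once pulsing lifts the signal clearly above that blocked baseline.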